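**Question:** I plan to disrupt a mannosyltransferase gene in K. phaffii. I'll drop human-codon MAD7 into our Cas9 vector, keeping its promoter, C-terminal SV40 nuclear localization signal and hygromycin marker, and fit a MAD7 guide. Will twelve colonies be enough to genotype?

**Best answer:** Your count assumes that a delivery system will work with a new passenger. It may not, and an undelivered protein looks inactive. A drug-triggered tether that quickly collects free proteins at a membrane barely shifts the protein DAAM1, probably because actin filaments hold it back.

If MAD7 falls short of the nucleus, twelve unedited colonies could make you discard a good guide. A 95% chance of one hit takes 74 colonies at 4% disruption, but four at 60%.

That is roughly the gap to expect between SV40 and the yeast's own Set7 signal, though evidence is limited, and Set7 might help by avoiding a toxic nuclear excess rather than by improving import. Cross both signals with several human-codon genes, since host codon optimization can abolish editing. Target GUT1 and score 40–70 transformants each for poor glycerol growth. Then pilot the winner at your gene before fixing the count.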